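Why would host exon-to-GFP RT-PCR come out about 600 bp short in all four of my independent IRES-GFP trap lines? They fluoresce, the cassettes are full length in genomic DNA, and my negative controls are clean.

My best bet is that most or all of the IRES is being spliced out. The usual EMCV IRES is just under 600 bp, and the same loss in four independent lines with intact DNA points to processing of the cassette RNA. Either the host donor skips your intended acceptor for a cryptic one near the start of GFP, or a cryptic donor within the cassette pairs with that site. You could still get fluorescence, because GFP can be translated as an in-frame host fusion or from its own start codon if that comes first in the message.

Sanger sequence the short product from both ends, ideally from all four lines, and align it to the expected transcript. A host exon joined directly to a site near GFP, just after an AG in the cassette, means your acceptor is being skipped. A gap within the cassette with canonical splice boundaries means a cryptic intron.

The next possibility is reverse transcriptase jumping across the highly structured IRES, which typically leaves short direct repeats at the junction instead of splice sites. Clean negatives don't exclude this. Denature the RNA and primer at 65°C for five minutes, then use a thermostable RT at about 55°C, and the full product should increase. If the sequence shows nothing missing from the cassette, recheck the map and primer positions behind your predicted size.

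PCR strongly favours short products, so a full-length message could also be present and supplying the fluorescence. Test that alongside the sequencing by pairing the host primer with one inside the IRES. If things remain ambiguous, a Northern with a GFP probe shows which form dominates without involving RT.

If it is splicing, the lines can still serve as reporters once you've checked their patterns against host expression. Keep any RACE primers inside the GFP coding sequence, which every message that makes GFP must retain. For future constructs, remove the cryptic site and recheck the junction, or replace the IRES with 2A in the appropriate frames.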